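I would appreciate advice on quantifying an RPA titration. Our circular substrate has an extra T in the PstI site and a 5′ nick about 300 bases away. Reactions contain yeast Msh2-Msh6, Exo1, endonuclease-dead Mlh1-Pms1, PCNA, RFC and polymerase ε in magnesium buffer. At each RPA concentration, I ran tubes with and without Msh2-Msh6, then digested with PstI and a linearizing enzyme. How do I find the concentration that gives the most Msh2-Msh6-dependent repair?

Your existing pairs are suitable, and ordinary subtraction will answer the question.

The concern with a +T substrate arises when active Mlh1-Pms1 cuts near the insertion. PstI can nick the facing strand, creating fragments from unrepaired DNA, and only a blank that retains the nicking proteins without polymerase exposes them. Your Mlh1-Pms1 is endonuclease-dead, however, and a nick 300 bases away is much too distant to complete a break. You don't need that extra series.

Your choice of polymerase also keeps things simple. With δ, removing Msh2-Msh6 can boost strand displacement, so one would test mispair dependence using the F337A mutant. Polymerase ε does not displace strands, leaving your omission tubes a reasonable measure of background from nonspecific Exo1 excision and refilling.

1. Measure the bands on an unsaturated image.
2. Compute 100 × fragments / (fragments + full-length linear DNA) for every lane.
3. At each RPA level, subtract the value without Msh2-Msh6 from the complete value.
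4. Plot the raw values and differences, then repeat the concentrations around the maximum before choosing one.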